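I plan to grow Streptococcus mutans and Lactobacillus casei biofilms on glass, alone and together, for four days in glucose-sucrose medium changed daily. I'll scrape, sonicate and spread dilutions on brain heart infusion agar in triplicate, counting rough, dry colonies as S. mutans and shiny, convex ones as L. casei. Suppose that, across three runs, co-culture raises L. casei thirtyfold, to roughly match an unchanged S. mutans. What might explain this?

The likeliest explanation is that S. mutans builds a matrix that lets L. casei stay on the glass. L. casei forms poor biofilms alone, whereas S. mutans uses its glucosyltransferases to turn sucrose into sticky, insoluble glucans. These can trap lactobacilli, and the secreted enzymes can also bind other bacteria and make glucan on their surfaces. Cells that would otherwise be discarded at each daily medium change are retained and keep dividing, so a thirtyfold gain over four days is quite reasonable.

Acid tolerance probably helps. S. mutans ferments both sugars and lowers the pH within the biofilm, and L. casei grows well under those conditions. Cross-feeding or signalling could contribute, but neither is needed to explain the counts. The unchanged S. mutans numbers fit too, since it supplies its own attachment and gets fresh sugar every day.

Could scoring by appearance have produced the increase? These are two known species with distinct colonies, and your single-species plates show what each looks like on the same agar. Misreading matters most when one type is rare and hidden among the other, but here they are about equally abundant and countable at the same dilution. To manufacture this result, about half the S. mutans colonies would have to turn shiny and convex in all three runs, while their total happened to double to leave the rough count unchanged. A few wrong calls cannot give thirtyfold, so I would accept the increase as real.

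To test the mechanism, repeat the comparison with glucose alone at the same total sugar concentration, or use a glucosyltransferase-deficient S. mutans. If glucan retention is responsible, most of the L. casei gain should disappear. Counting the spent medium as well would show whether co-culture increases total L. casei growth or mainly moves more of it onto the glass.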